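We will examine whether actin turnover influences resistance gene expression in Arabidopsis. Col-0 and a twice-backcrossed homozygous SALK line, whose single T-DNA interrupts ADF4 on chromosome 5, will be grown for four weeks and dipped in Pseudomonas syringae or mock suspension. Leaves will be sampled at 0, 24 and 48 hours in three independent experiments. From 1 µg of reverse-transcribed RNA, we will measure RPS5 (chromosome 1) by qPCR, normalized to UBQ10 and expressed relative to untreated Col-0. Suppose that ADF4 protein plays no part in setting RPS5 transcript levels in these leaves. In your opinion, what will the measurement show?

If ADF4 protein has no role, a difference between the lines would need another route, and the obvious candidate is the T-DNA itself. Insertions can disturb neighbouring genes, typically over a few to tens of kilobases, but RPS5 is on a different chromosome, beyond any such local effect. SALK lines do sometimes carry translocations or unrelated mutations. Two backcrosses leave roughly a one-in-four chance of retaining a given unlinked lesion, and a rearrangement tied to the insertion could persist. However, it would still have to affect RPS5 or one of its regulators. A breakpoint landing within about 50 kb of RPS5 in a 135 Mb genome is roughly a one-in-a-thousand event, and hitting a strong regulator is also unlikely.

The other question is whether the assay could create or flatten a difference. One microgram of RNA is within the usual capacity of a reverse transcription reaction. As a rough estimate, it contains 10 to 20 ng of mRNA, or around ten billion molecules, so even a transcript at ten parts per million supplies some hundred thousand copies. That leaves hundreds to thousands per well after dilution, comfortably above the sampling limit. UBQ10 might drift by perhaps half a cycle as infected leaves deteriorate, against one full cycle for a twofold change in RPS5. That could modestly distort the time course, but it would separate the genotypes only if their disease severity differed markedly.

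I expect RPS5 levels to be essentially the same in the mutant and Col-0 at each matched time and treatment. Both should be near 1 at time zero, with ordinary scatter of perhaps 20 to 40 percent. Infection or dipping may shift expression at 24 and 48 hours, but the two lines should move together, with no reproducible genotype effect.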